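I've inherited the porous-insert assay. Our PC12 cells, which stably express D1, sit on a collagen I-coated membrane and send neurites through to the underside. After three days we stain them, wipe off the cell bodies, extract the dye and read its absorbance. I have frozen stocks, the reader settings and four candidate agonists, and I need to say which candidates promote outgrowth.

The absorbance comes from every neurite that crosses the membrane, whatever prompted it. PC12 cells release dopamine, so even a stable D1 line can drive its own outgrowth. Dark vehicle inserts could then conceal a real agonist.

I'll therefore expand and seed the cells in 10 µM haloperidol to block D1. The next day I'll rinse both sides of the membrane thoroughly, since leftover blocker would oppose the candidates. Rinsing alone lets sprouting restart, so both chambers of every assay insert get 10 µM reserpine throughout to deplete dopamine. Then I'll add candidates, vehicle or 10 µM SKF81297 and stain at 72 hours. With cell numbers matched, each response is candidate absorbance minus vehicle absorbance, both under reserpine.

The doses come from one line and dopamine's role is inferred, so I'll pilot the rinses and any pretreatment. Untreated D1 inserts should read above parental ones, and reserpine or 10 µM SCH-23390 should each narrow that gap. SKF81297 must restore the signal under reserpine, or pale inserts might just mean sick cells.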